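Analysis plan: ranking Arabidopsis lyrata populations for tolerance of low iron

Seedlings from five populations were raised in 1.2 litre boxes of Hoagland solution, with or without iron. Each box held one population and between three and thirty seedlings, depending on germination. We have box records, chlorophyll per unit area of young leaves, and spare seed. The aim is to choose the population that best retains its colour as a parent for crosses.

A simple greenness ranking could reward good germination. In A. thaliana, crowded plants stay greener without iron, probably because each accumulates less manganese and zinc through its iron-uptake machinery.

We will therefore plot chlorophyll against millilitres per seedling and compare populations only at matching densities, relative to equally stocked iron-fed controls. Where densities do not overlap, we will regrow three seedlings per box in replicate boxes, with undiluted manganese and zinc. Because the effect may differ in A. lyrata, a density pilot measuring chlorophyll and leaf metals will precede the choice of parent.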